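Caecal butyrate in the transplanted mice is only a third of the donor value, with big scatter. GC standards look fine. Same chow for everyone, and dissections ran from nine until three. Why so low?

My best bet is incomplete engraftment of butyrate producers, with the six-hour dissection window adding scatter. Timing could also explain much of the gap if donors were sampled early and recipients later, so first plot butyrate against time of death, marking group and cage.

- Butyrate producers may have transferred poorly. Many Lachnospiraceae and Ruminococcaceae are very oxygen-sensitive. Suspect this if even the earliest recipients are low, values cluster by cage, or butyrate has fallen much more than acetate and propionate. Compare donor and recipients by 16S sequencing, since total bacterial load can recover without engraftment. Next time, prepare fresh caecal contents in reduced PBS with 0.05% cysteine, ideally anaerobically, give 200 microlitres on three days, and allow three to four weeks. If you use antibiotics, stop them about 48 hours beforehand.

- Time of day may be driving it. Mice feed mostly at night, and butyrate generally falls through the light phase as substrate runs out. A downward trend with dissection time would support this. Harvest within a two-hour window soon after lights-on, alternate groups, and leave food in the waiting cages.

- Handling may have differed. Warm contents keep fermenting, while drying or leaving acidified samples open loses butyrate, and clean standards reveal neither. Freeze weighed contents in sealed tubes within minutes, add an internal standard such as 2-ethylbutyrate before extraction, and check spike recovery in a few samples.

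- Watery contents may be diluting it. Germ-free or antibiotic-treated recipients can retain enlarged caeca, so calculate butyrate per whole caecum and per gram of dry matter, using a separate aliquot for drying.

Before repeating the transplant, re-extract a few donor and recipient samples together. If the donor value comes from one animal or pool, measure several, since the reference may simply be high. If the donor is human, stool and mouse caecal concentrations are not directly comparable, and conventional mice on your chow are a better benchmark. For a mouse donor, cohousing is the fallback if careful gavage still leaves a deficit. Pilot it in your transfer direction, because some recipients' native flora rebound and exclude the donor's despite antibiotics, and cohousing may not overcome that.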